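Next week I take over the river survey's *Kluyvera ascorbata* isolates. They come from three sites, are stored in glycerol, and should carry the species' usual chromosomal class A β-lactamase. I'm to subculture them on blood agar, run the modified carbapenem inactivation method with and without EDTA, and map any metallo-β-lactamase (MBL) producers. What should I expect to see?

Before predicting, I should remember that the assay loads in live cells by the loopful and treats an inhibitor's effect as proof of enzyme type. With that much biomass, a trickle of activity can drain the substrate. An inhibitor that stalls the cells could stop the trickle, whichever enzyme was responsible.

So although I expect mostly negatives, the native serine enzyme might consume the meropenem, and EDTA plus drug might restrain the bacteria enough to save it. I would then put a spurious MBL site on the map. *Citrobacter sedlakii* can come out positive in both tubes with nothing beyond its own class A enzyme, SED-1. The explanation there is tentative, and I don't know that *Kluyvera* behaves alike.

To find out, I'll give every double positive carbapenem MICs, a carbapenemase PCR and a repeat inactivation test using imipenem against imipenem-relebactam. Known serine and MBL strains go in the same run. Relebactam should reopen the serine control's zone and do nothing for the MBL control, letting me see which mine resembles. I mustn't write anything off just for low MICs, a blank PCR or ceftazidime-avibactam susceptibility, since an MBL such as IMP-27 can hide behind those. Each site stays marked unconfirmed until the inhibitor results are clear or I have a genome sequence.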